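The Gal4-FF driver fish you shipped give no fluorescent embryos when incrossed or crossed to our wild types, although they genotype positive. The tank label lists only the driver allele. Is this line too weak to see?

Most likely the line is fine and simply has no reporter. Gal4FF isn't fluorescent, and if the label lists only the driver, neither an incross nor a wild-type cross should glow.

Cross a genotyped carrier to a UAS:GFP or UAS:RFP fish, ideally one that has recently worked with another driver. If both parents are heterozygous for single insertions, about a quarter of the embryos should light up. Screen 50 to 100 daily from one to five days, or at the stage described for the pattern.

If you don't have a reporter line, inject one-cell embryos from a driver cross with about 1 nl of UAS:GFP plasmid at 10 to 25 ng/µl. Expect scattered cells within the pattern, and inject wild types alongside to judge background.

Should the reporter cross stay dark, suspect UAS silencing first and try another reporter fish. An in situ for Gal4 will then settle whether the driver itself is expressed.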